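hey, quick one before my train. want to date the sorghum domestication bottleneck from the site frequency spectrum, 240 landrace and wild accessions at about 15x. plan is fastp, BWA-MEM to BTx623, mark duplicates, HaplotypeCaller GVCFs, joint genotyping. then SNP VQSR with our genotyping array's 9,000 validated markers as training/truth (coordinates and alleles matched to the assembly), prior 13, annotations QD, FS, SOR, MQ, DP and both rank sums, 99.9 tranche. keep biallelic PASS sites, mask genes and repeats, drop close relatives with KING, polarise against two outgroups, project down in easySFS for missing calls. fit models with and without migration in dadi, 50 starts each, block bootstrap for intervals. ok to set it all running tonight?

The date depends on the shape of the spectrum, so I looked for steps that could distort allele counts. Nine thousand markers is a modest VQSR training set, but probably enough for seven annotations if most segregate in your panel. Their quality matters more than their number, though. What does the 99.9 tranche actually require? It lowers the score cutoff until all but about nine of those markers pass, so the worst handful decide how permissive the filter is everywhere.

Nothing in your plan checks how those sites look in your sequencing. They are real polymorphisms, but with landrace and wild reads mapped to one repeat-rich reference, some are likely to have low mapping quality, strand bias or weak quality for their depth. As training sites they teach the model to accept those signatures, and as truth sites they force the cutoff down to keep them. Many false SNPs could then be labelled PASS, including outside your masks. I cannot say which way the date would move, but dadi would fit the distorted spectrum, and neither extra starts nor bootstrapping would expose it.

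Set it running through joint genotyping tonight. Then hard-filter the marker records on your own annotations, discarding those with MQ < 40, QD < 2, FS > 60 or SOR > 3, and recalibrate the raw callset with only the survivors as training and truth. My only other precaution is to count one allele per accession in the spectrum, as sorghum largely selfs.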